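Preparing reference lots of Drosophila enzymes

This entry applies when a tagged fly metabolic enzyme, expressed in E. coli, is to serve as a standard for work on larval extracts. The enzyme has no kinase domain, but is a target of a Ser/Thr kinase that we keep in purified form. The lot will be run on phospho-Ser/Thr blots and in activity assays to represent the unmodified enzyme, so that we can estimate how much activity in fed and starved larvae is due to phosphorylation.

Above all, test a portion with phosphatase before accepting the lot as unmodified. Bacterial expression can deliver a protein whose activity already leans on Ser/Thr phosphate, as happens with the plant ubiquitin ligase SINA2. The donor might be ATP used by the host's kinases, or perhaps a metabolite such as acetyl phosphate reacting directly. A fly enzyme that turned out to be similar would lead us to underestimate what phosphorylation contributes.

1. Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5, 1 mM DTT, and retain an as-purified aliquot. Dialysis clears elution components that could disturb later reactions.
2. Treat a second aliquot for two hours at 30 °C with lambda phosphatase in its reaction buffer. Incubate a third without phosphatase, to separate loss of phosphate from damage during handling.
3. Remove or inhibit the phosphatase, so that it cannot compete with the next reaction.
4. Incubate part of the treated protein with the kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Include a tag-only or kinase-dead tube, which ties any recovery to phosphate transfer.
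5. Analyze equal amounts of all samples by phospho-Ser/Thr blot, tag blot and activity assay. The tag blot guards against mistaking lost protein for lost phosphate. When adapting this entry to a ubiquitin ligase, also exclude ubiquitination of the kinase.
6. Record phosphorylation as supporting activity when both readouts decrease and then rebound. Reserve any claim of absolute dependence until candidate sites have been mutated, since enzymatic removal can be incomplete.
7. Assign the standard. If a working phosphatase changes neither readout relative to the mock, release the lot as purified. If it lowers either, dephosphorylate the lot and issue that as the reference.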